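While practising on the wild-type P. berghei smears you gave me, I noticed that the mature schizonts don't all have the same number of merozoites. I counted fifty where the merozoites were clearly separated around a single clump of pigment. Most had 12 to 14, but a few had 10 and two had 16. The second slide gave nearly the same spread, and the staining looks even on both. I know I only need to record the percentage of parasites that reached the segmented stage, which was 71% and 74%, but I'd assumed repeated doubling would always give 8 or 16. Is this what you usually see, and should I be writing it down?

Yes, that spread is normal for P. berghei. Mature schizonts commonly contain roughly 12 to 18 merozoites, with some falling outside that range, and the number varies with the host cell and growth conditions. Your two slides agree well, and separated merozoites around a single pigment clump is the right criterion.

You would expect 8 or 16 if all the nuclei divided together, but Plasmodium nuclei replicate and divide asynchronously within their shared cytoplasm. Some go through more rounds than others before the parasite segments, so intermediate totals, including odd numbers, are expected. Overlapping merozoites can also make a smear count one or two too low.

The percentage segmented is all you need to record, and 71% and 74% are well within counting error of each other. Since you already have the merozoite counts, add a line to your notebook giving the range, the typical number and that you counted fifty. It makes a handy wild-type reference, but there is no need to repeat it routinely. Counting becomes worthwhile if a mutant or treated sample has consistently smaller or sparser schizonts, because parasites can segment at a normal frequency while making fewer merozoites. Otherwise, carry on as you are, and write the total number of parasites scored beside each percentage.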